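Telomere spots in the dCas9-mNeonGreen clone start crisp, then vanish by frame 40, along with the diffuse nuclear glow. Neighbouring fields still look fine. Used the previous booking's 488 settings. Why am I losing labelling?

You're almost certainly photobleaching the mNeonGreen. The spots and diffuse pool fade together while neighbouring fields survive, so the inherited 488 settings are probably too harsh. If dCas9 were just leaving telomeres, the nuclear glow would remain.

To rule out focus drift, refocus on the faded field. If the signal returns, turn on the focus lock and let the dish equilibrate for 20 to 30 minutes. If it stays dark, and a lower magnification shows a dim patch where you imaged, it's bleaching.

On a fresh field, start at a fifth of the previous power with 100 to 200 ms exposures, adjusting until the spots are just clear enough to track. Use only the z slices and time points you need, and check that the laser is off between exposures and no bleach step is left in the protocol. On a point scanner, keep the dwell time short and cut averaging. Find cells in transmitted light to spare the fluorophore.

Run a full-length test, aiming to lose less than about 20% of the nuclear intensity, then save your own preset. If the spots are too dim at that dose, try 2 × 2 binning or a spinning disk with a sensitive camera. Take your data from fresh fields, as the bleached cells may also be photodamaged.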